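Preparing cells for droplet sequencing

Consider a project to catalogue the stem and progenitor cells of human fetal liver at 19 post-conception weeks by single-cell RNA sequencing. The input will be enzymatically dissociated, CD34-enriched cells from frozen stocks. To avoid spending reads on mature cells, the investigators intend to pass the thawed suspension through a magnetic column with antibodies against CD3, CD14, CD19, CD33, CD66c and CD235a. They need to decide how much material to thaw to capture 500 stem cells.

A large fraction of second-trimester fetal liver CD34+ cells express CD33, and the same is true of CD66c. A column loaded with either antibody therefore targets much of the population to be catalogued, and no later analysis can restore cells that never reached the sequencer. The markers may be present on engrafting stem cells or may lie mainly on progenitors. Only sorting and functional testing can establish what the positive cells do.

The best course is to omit both antibodies, checking the ingredients of any premixed kit. An investigator who needs either should first measure its cost as follows.

Block Fc receptors on an undepleted aliquot. Stain with a viability dye, CD34, CD38, CD45RA, CD90 and CD49f, adding CD201 and GPI-80 if possible. Put titrated CD66c and CD33 in separate channels, preferably using the depletion clones, since the positive fraction may vary with clone. Set thresholds from fluorescence-minus-one controls on fetal cells, without presuming that the largest peak is negative.

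Gate live CD34+CD38−CD45RA− singlets expressing both CD90 and CD49f. Plot CD66c against CD33 for each donor, recording intensity as well as percentage if staining is continuous. Divide the number positive for each marker by the total in the gate. Count cells positive for either to obtain the combined loss, since the markers may be correlated. A negligible loss should be confirmed in another donor and followed by a recovery check on a small trial column.

Finally, size the preparation around the smallest gate required:

Starting cells = desired events ÷ (gate frequency among CD34+ cells × viability × CD34 purity × recovery).

With assumed values of 0.01, 0.8, 0.9 and 0.25, capturing 500 phenotypic stem cells takes about 280,000 starting cells. Substitute the values for the actual stock, thaw that amount, and run the column without CD33 or CD66c antibodies.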